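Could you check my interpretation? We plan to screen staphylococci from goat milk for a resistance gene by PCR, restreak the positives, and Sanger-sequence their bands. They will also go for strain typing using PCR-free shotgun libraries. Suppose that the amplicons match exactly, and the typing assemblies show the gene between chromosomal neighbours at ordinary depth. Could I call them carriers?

Most people would ask whether your primers caught a related gene, but the exact match answers that.

More interesting is your reliance on agreement, since tests with a common weak step go wrong together. Two PCR assays for the parasite Giardia can miss the same type in a mixed infection, probably because both favour its companion. With isolates, trace template can yield both a recurring band and a perfect sequence from a noncarrier.

That requires all the evidence to pass through amplification of the target, and your typing libraries don't. A trace a thousandfold below the chromosome cannot supply reads at chromosomal depth. You would have found the gene in the genome, so report them as carriers.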